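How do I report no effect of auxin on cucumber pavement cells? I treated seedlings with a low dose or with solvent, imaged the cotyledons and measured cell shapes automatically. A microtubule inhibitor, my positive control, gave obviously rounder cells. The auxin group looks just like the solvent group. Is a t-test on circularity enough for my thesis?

The usual approach is to test the exported values and cite the positive control, but both rely on whichever cells the program could segment. It may lose large, heavily lobed cells, erasing an increase in lobing before any test is run. Your inhibitor makes simple cells, so it validates only the opposite direction.

Get a second sample that the program has no say in. Mask the treatment labels, put a diagonal through each field, and draw around every complete, in-focus cell it meets using ImageJ. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

Next, superimpose the automated outlines and see whether your missed or split cells are larger or more lobed than your detected ones. Staying within the drawn sample allows for the diagonal's own preference for big cells.

Estimate the auxin effect with each method, counting seedlings as replicates. If detection is shape-dependent or the answers differ, report the drawn cells. "No effect" needs their confidence interval to exclude any change you would care about.

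Auxin may truly have done nothing. The bias has only modest support, from Arabidopsis, and this check shows whether it affects your cucumbers.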